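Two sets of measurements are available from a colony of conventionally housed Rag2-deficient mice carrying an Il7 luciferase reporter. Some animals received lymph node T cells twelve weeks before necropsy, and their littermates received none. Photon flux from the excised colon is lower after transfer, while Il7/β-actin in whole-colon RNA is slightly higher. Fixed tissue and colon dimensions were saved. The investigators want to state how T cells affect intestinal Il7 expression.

Neither readout should be called "expression" until we derive what it counts.

1. Write the imaging signal. Photons add across cells, so light ≈ constant × producer number × promoter activity per producer. Dimming alone cannot distinguish fewer cells from quieter cells.

2. Write the qPCR signal. Dividing target by reference removes total cell number, leaving producer fraction × transcripts per producer ÷ mean reference transcripts per cell.

3. Consider what shrinkage does. Epithelium makes Il7 and supplies much of the colon's RNA. Losing it cuts producer number far more than producer fraction, so the loss dominates imaging but largely cancels in qPCR.

4. Predict number. Unconsumed IL-7 drives epithelial hyperplasia, which T cells reverse in about eight to twelve weeks.

5. Predict expression. IL-7 receptor signaling appears to repress Il7, so consumption by T cells should modestly increase expression per producer.

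6. Combine the predictions. Hypothetically, 0.4 times as many producers at 1.5 times the activity give 0.6 times the light but up to 1.5 times the normalized mRNA.

7. Check the fit. Measure crypt height, Ki67-positive fraction and producers per crypt, and estimate total producers using crypt density and colon area. Divide the light fold change by the producer fold change. The quotient should follow qPCR in direction.

8. Test feedback. Rag-deficient hosts that also lack the IL-7 receptor should have no hyperplasia, start with higher Il7 mRNA and remain unchanged by transfer.

9. Test consumption. Receptor-deficient T cells should leave hyperplasia intact, provided that they engraft. Mice carrying only naive T cells of irrelevant specificity should resemble recipients, arguing against inflammatory induction.

If these checks hold, report fewer producers with apparently higher expression in each. Establishing increased transcription requires nascent RNA from sorted producers, and neither original assay measures available protein. Laboratories have reached mixed results, so estimate effect sizes locally and inspect for colitis, which adds leukocyte RNA.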